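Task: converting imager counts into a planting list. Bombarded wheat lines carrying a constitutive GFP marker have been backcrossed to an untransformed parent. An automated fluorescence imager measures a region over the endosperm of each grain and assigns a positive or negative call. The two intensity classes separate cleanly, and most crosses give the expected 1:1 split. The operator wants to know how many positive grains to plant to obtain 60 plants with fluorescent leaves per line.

**Likely problem.** The imager can classify endosperm perfectly and still overpredict fluorescent plants. An insert delivered by bombardment may be active in endosperm and inactive in the seedling, constitutive promoter notwithstanding. The shortfall averages about a tenth, but ranges from nothing to the whole family. Neither sharp intensity classes nor the expected ratio excludes it.

**Remedy.** Calibrate every event against its own seedlings.

1. Image a random sample and preserve each grain's tray position. Keep the negatives in the sample.
2. Cut off the embryo halves, germinate them in a matching layout, and read shoot fluorescence against an untransformed control.
3. Join the records by position. Label them a for two positive readings, b for a positive grain only, c for a positive shoot only, and d for two negatives.
4. Multiply the number of positive calls by a/(a+b) to estimate the yield. For 60 plants, sow at least 60 × (a+b)/a grains, with extra for germination losses and sampling error. If a is zero, use another event. Maintain several for this reason.
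5. If none of n positive grains fails, record a 95% upper failure limit of approximately 3/n.
6. Run separate chi-square tests on grain and shoot counts, rejecting values above 3.84. In a backcross, 1:1 suggests one expressing locus and 3:1 suggests two unlinked ones. Sometimes no ratio fits. Equal ratios do not establish that the same individuals are positive, and one locus can hold multiple copies.
7. Build the final list from leaf fluorescence. Genotype dark plants by PCR, and repeat the expression check after the next cross.

**Limits.** The average shortfall comes from limited visual scoring of immature wheat seed and young seedlings. Mature grain, instrument scoring and other constructs may give different rates, which the calibration will reveal. A dark shoot does not mean that the imager misidentified a carrier.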